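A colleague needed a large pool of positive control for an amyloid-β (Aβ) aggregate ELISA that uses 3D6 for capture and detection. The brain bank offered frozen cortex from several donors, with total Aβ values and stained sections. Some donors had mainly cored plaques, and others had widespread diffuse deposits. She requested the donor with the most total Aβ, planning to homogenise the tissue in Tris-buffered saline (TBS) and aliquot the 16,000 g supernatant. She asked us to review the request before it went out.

The request should include a donor with abundant diffuse deposits, even if that donor has less total Aβ. Dense cores can hold a great deal of peptide, but they mostly end up in the pellet. Loose deposits probably break up during homogenisation into fragments that stay suspended at 16,000 g and register in the ELISA. Tissue with less Aβ can therefore supply more control. At 100,000 g much of that material sediments, and the order of the donors could reverse.

The evidence is limited and comes from aged mice, and release from plaques is still an inference. Human cortex may differ, so she should test small pieces first.

1. Prepare every piece identically, with bead homogenisation at 1:5 in TBS and one hour at 16,000 g and 4 °C. Record the supernatant volume.
2. Split each supernatant and spin one part at 100,000 g. Assay both parts in dilution series.
3. Calculate the sedimentable share as 1 − C100/C16, where C100 and C16 are the concentrations after the harder and gentler spins.
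4. For equal tissue weights, multiply the 16,000 g supernatant volume by the dilution factor that gives the desired control signal. Request the donor with the largest product.
5. If the share is high, handle the pool as a suspension. Keep homogenisation constant, omit further clarification and mix while dispensing.
6. Compare the first and last aliquots, and compare fresh with thawed material. Test long-term storage separately.

She should repeat the selection if the antibody changes, since mAb158, for example, can stain diffuse deposits poorly yet recognise aggregates in extracts. The pool should be labelled with its spin force, because a strong signal at 16,000 g does not establish that it is rich in small oligomers.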